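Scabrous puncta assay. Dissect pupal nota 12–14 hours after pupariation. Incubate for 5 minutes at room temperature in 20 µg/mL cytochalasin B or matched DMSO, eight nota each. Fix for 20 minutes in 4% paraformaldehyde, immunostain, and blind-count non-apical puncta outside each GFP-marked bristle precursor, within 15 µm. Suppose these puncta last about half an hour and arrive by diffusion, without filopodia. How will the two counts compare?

The two counts should be about the same, with at most a slight dip in the cytochalasin B group.

Cytochalasin B interferes with actin filament growth and can disrupt filopodia within minutes. If Scabrous travels by diffusion, however, losing filopodia leaves its route open. Most of the puncta present at fixation will also have arrived before the drug was added, since they last about six times as long as the incubation.

Actin does contribute to secretion, so could the drug lower the count by holding Scabrous inside the precursor? The timing sets a limit on this. Even if release stopped completely the moment the drug went in, only about five minutes' worth of a thirty-minute population would disappear without replacement, which is a loss of roughly 15%. A control count of 20 would fall to about 17. The real loss should be smaller, because the drug needs time to enter the tissue, actin disruption rarely stops secretion outright, and protein already released will keep diffusing. Paraformaldehyde then halts trafficking early in fixation, so that step adds little effective exposure. A difference this small would probably be lost in the variation among eight nota per group.

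Average the counts per precursor within each notum, and compare the groups with the notum as the replicate. Expect broadly overlapping distributions, with plenty of non-apical puncta within 15 µm of the precursors in both.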